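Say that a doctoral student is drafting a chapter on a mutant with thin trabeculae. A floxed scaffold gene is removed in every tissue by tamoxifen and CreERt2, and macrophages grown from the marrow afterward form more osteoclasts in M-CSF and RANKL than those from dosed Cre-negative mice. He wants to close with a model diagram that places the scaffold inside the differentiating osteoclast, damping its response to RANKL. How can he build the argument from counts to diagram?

Start with what produces a count. As simple bookkeeping, write the mutant-to-control ratio as R = H × D. Here D is the effect of losing the gene from the macrophage stage onward, and H is whatever deletion in the animal adds. H might include effects of the mutant environment or of gene loss in earlier progenitors.

His diagram asserts that D exceeds one, but he has measured only R. Since R can exceed one while D stays near one, he needs D separately.

He gets it by using mice that have never had tamoxifen, which removes H. He should divide their macrophages between 4-hydroxytamoxifen and vehicle, confirm deletion, and differentiate them. Then:

D = (treated ÷ vehicle counts in Cre-positive cells) ÷ (treated ÷ vehicle counts in Cre-negative cells).

If R and D are both clearly raised, he can draw the scaffold acting inside the cell. If only R is, he should report no detectable role from macrophages onward and propose mixed marrow chimeras. If he must submit without D, he should label the arrow "increased osteoclast-forming capacity of marrow."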